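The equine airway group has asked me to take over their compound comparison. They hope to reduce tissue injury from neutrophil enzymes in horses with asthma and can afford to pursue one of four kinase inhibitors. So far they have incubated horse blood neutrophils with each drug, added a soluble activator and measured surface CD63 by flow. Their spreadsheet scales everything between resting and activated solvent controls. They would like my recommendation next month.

Since the injury comes from enzymes outside the cell, I want an enzyme measurement before recommending anything. CD63 is a stand-in that also arrives on other vesicles. Shutting down one pathway can stop myeloperoxidase (MPO) output with around half the CD63 signal still showing, yet shutting down another gives matching answers. The winner could be sitting in the middle of their spreadsheet.

The scaling needs attention as well, since impaired kinase signaling can pull resting CD63 down. Suppose solvent cells go from 10 to 50 units and a drug lowers the starting point to 5. Using the solvent baseline hands that drug 5 out of 40 units, or 12.5 percentage points of unearned inhibition.

I'll begin with a pilot, using an ELISA that recognizes horse MPO. The window could be as small as twofold, and the spread will tell me how many preparations to request.

Then I'll set up all four drugs and solvent both with and without activator, holding cell number and incubation time constant. Afterward I'll cool and centrifuge the plate and bank the supernatants, with protease inhibitors, at −80°C. I'll try dilutions of 1:30 to 1:50 and adjust until they fall within the standards. I'll stain the pellets without permeabilizing for viability, neutrophil identity and CD63, noting brightness and the positive fraction. Any toxic treatment gets dropped because dead cells lose MPO passively.

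Within each run, separately for MPO and CD63, percent inhibition will be 100 × [1 − (drug with activator − drug alone) / (solvent with activator − solvent alone)]. My recommendation will follow the MPO mean from no fewer than three independent runs, and I'll declare a tie if noise covers the gap.

The report will include CD63 inhibition, resting levels relative to solvent and fold increases. Shifted baselines will prompt a permeabilized stain for total CD63, and discordant readouts an elastase assay.

My concerns rest on limited mouse evidence, and briefly drugged horse cells may behave differently. If CD63 proves to follow MPO for these drugs and this activator, the group can return to flow alone.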